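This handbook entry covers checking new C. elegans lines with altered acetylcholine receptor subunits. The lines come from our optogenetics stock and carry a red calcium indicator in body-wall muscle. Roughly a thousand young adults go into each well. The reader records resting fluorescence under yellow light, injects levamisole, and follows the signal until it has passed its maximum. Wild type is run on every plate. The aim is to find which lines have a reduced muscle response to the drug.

Most people would begin by comparing peak ΔF/F₀, and here that is the right choice.

1. Confirm what drives the response. Peaks can mislead when motor neurons are photostimulated to assess release, because loading or priming mutants may reach normal heights, probably through heightened muscle excitability. Those experiments need about two minutes of stimulation and a score for decline relative to the peak. Levamisole acts directly on muscle receptors, so vesicle supply does not limit this response.
2. Match age, worm number and drug concentration, since each can alter the signal. Choose a concentration below saturation so that partial losses remain visible.
3. Run buffer-only injections, because adding liquid moves the animals and can shift fluorescence.
4. Calculate (maximum − baseline)/baseline and correct for the buffer response. Do not scale traces to their own peaks, which would erase the difference you want.
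5. Compare each line with same-plate wild type over at least three independent preparations, to allow for daily variation. Report a reproducibly smaller peak as a reduced levamisole response.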